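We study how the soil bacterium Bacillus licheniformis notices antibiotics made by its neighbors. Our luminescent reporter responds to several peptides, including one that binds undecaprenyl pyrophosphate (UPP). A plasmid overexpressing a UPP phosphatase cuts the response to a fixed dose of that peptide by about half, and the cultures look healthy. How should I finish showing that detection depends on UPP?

Readings like yours can arise because less drug-target complex forms, or because excess enzyme blunts signaling broadly, which happens even in healthy cultures. One dose cannot separate these causes. Look for a peptide-specific change in the half-maximal dose, EC50.

Build a strain lacking the main UPP phosphatase, since raising the target may be more revealing than draining it. Titrate all strains from zero toward saturation, staying subinhibitory, and record light per OD once it first levels off. Note the raw maxima, rescale each curve to its own range, and fit y = 100/(1 + (EC50/dose)^h), where h describes steepness. Test common against individual EC50 values by extra sum-of-squares F test.

Then do the same with an inducer that binds another target, and with a related sensor. A sideways shift unique to your peptide supports UPP dependence. Uniform dimming without a shift indicates a general effect.

Success has varied among labs, so check that complementation reverses the shift and, if the sensor autoregulates, that it persists under an independent promoter.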